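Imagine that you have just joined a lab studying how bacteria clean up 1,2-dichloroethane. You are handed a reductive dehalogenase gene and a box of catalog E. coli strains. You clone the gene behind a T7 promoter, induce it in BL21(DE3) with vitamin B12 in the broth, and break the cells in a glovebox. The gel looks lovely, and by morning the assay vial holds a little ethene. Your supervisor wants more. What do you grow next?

A bigger flask may just give you more inactive protein, because this enzyme needs cobalamin and iron-sulfur clusters installed. Switch to a trc promoter in DH5α. Yes, the cloning strain can substantially beat BL21(DE3), even on its native B12 uptake. Then add the uptake genes btuCEDFB on high-copy pRSFDuet. You will object that DH5α has no T7 polymerase to drive them. Yet that plasmid can roughly double cobalt loading and activity, perhaps through background transcription. The evidence is slim, so compare product per cell across hosts with matched plasmids, including an empty helper.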